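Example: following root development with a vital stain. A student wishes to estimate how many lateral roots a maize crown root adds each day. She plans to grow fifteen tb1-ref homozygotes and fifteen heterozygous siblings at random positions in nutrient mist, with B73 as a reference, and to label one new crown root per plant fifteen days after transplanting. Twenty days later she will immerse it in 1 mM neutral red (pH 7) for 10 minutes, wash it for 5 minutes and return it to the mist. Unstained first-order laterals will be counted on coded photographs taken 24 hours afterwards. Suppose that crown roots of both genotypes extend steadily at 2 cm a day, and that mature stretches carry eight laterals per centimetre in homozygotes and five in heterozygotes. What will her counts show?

I'm picturing the stain as a time stamp: laterals already exposed turn red, and those emerging afterwards are pale. At steady state, the zone of emergence advances as fast as the tip, so daily additions equal elongation rate times final lateral density. After twenty days at 2 cm a day, the root should have a well-established branching zone.

Could faster elongation masquerade as greater branching? In general it could, but I would need homozygotes to grow 60% faster to produce this difference, and both genotypes extend at the same rate.

I also wonder whether old laterals could lose their colour and be counted as new. Neutral red is trapped in acidic vacuoles, and a brief exposure should leave a visible mark a day later without much disturbing growth. Older laterals will grow pale tips but keep red bases, so she can distinguish them from wholly unstained ones.

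I expect about 16 unstained laterals per crown root in homozygotes and 10 in heterozygotes over the 24 hours, concentrated near the tipward edge of the branched zone. That 1.6-fold difference fairly estimates daily lateral emergence and here reflects denser branching in the homozygotes.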